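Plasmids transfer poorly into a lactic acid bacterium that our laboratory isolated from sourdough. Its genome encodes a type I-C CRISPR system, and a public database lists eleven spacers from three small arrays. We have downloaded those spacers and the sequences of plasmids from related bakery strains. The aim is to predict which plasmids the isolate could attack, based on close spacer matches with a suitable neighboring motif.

Begin by aligning the distinct spacers of each repeat family at their 5′ ends, then at their 3′ ends, and give any shared terminal block back to the repeat. Keep them in one orientation, require several nearly uniform columns, and cut where the bases start to vary.

To see why, write an array as alternating repeats R and unique inserts S. Split R into a main part M and a tail E of k bases. A program with few intact copies to compare may recognize only M. It then reports each spacer as E followed by S.

Chance rarely imitates this. With equal base frequencies, n independent spacers agree completely in one column with probability (1/4)^(n−1). Acquisition bias may conserve a single position, but a whole block points to E.

A targeted plasmid carries the recognition motif followed by S, and has no reason to contain E. Aligning the reported spacer therefore costs roughly 3k/4 mismatches and lays E over the motif. Both of your criteria can fail, making a targeted plasmid look safe. Search with S alone, read the flank beside it, and test the predictions with a plasmid interference assay.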